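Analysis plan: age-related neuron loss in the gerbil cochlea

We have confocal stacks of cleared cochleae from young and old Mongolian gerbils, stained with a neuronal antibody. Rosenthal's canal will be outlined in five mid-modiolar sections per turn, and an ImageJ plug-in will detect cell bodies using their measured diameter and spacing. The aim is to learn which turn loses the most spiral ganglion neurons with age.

Counting will use the UC Santa Barbara release of ITCN, starting at threshold 0.1. Correct cell dimensions alone are insufficient, because a second release, on the official ImageJ website, reportedly fixes the threshold at 0.0. It probably mistakes faint peaks for cells, and in guinea pig tissue it can be expected to overcount by roughly 60%. Any installation without a threshold field will therefore be replaced and its counts repeated.

We will not borrow the factor of 0.63 used to convert guinea pig counts from 0.0 to 0.1. Its basis is narrow, and our species and stain both differ.

Instead, an observer unaware of age and software output will hand-count a subset of the same outlines from each turn in both groups. For each turn, we will divide the manual total by the automated total and multiply automated counts by that ratio. This keeps regional counting errors from passing as regional loss.

Density will be 10,000 × calibrated count / area in µm². The report will state the download source, threshold and factors.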